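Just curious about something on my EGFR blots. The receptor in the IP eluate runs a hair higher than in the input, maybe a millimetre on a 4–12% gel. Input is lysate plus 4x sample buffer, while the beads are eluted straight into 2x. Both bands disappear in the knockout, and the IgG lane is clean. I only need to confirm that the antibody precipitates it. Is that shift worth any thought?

No, not for your purpose. A band that disappears in the knockout and is absent from the IgG lane shows that the antibody precipitates EGFR.

The shift most likely comes from the samples being in different buffers. The input carries lysis detergent, salt and plenty of other protein, while the eluate is mostly receptor and antibody in double-strength sample buffer. That can easily move a large glycoprotein by a millimetre.

If you'd like the bands level for a figure, dilute the eluate to 1x with lysis buffer and load equal volumes in adjacent lanes, away from the gel edges. Otherwise, use the blot as it is.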